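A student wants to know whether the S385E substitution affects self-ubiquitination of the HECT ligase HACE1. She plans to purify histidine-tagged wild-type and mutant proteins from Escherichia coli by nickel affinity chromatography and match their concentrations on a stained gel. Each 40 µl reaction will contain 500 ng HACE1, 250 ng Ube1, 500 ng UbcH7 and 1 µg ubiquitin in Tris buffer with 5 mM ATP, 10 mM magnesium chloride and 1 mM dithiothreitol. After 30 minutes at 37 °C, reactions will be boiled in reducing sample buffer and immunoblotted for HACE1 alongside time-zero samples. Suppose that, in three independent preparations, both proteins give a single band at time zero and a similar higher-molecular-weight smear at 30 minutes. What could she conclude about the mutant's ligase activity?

The first thing I'd consider is whether Ube1 and UbcH7 could modify HACE1 without its help, since some E2 enzymes transfer ubiquitin directly to lysines. UbcH7, however, has very little lysine reactivity and passes ubiquitin to cysteines, such as the one in the HECT active site. E. coli has no conventional ubiquitination system to contribute a contaminating ligase. Background transfer would have to be substantial to produce a smear in 30 minutes, which is unlikely with these components. A catalytically dead C876S control would confirm this, but the interpretation doesn't hinge on it.

Could the buffer or handling produce the smear? Boiling in reducing sample buffer removes thioester-linked ubiquitin and breaks disulfide-linked oligomers. The time-zero samples undergo the same boiling and give single bands, which argues against an artefact of sample preparation. Traces of nickel or imidazole are unlikely to create covalent ladders, and the histidine tag is common to both proteins. Ubiquitin attached to HACE1 is much the likeliest explanation.

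The more relevant limit is the single endpoint. I estimate roughly 0.12 µM HACE1 and 3 µM ubiquitin, or about 25 ubiquitins per ligase, with ATP in large excess. If the reactions approach a plateau, or E2 recharging limits them, a twofold difference in rate could be hidden. Loss of activity or a severe defect should still be apparent.

She can conclude that S385E HACE1 remains an active ligase and self-ubiquitinates to a similar extent as wild type under these conditions, with no gross change in activity. Claiming equal rates would need earlier samples, for example at 2, 5 and 10 minutes. The result doesn't establish how the mutant acts on a substrate such as Rac1, or whether real phosphorylation at serine 385 behaves like the glutamate substitution.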